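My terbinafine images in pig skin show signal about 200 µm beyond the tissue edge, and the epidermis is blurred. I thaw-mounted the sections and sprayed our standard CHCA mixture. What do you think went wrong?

Most likely the spray was too wet. Terbinafine dissolves readily in the acidified organic solvent used for CHCA, so a liquid film can blur the epidermis and carry drug off the edge.

Halve the flow and double the passes to keep the same matrix load. On a heated sprayer, start with 5 mg/mL CHCA in 70% acetonitrile with 0.1% TFA, at about 0.05 mL/min and 75 °C, allowing 30 seconds between passes. The tissue should never glisten.

The next suspect is condensation during mounting or warming. Thaw briefly with a finger behind the slide, then vacuum desiccate for 20 minutes. Let frozen slides reach room temperature in a sealed container.

If dosing was topical, the blade may also have dragged surface formulation. Wipe off the excess before freezing, orient the block so the blade travels parallel to the skin surface, and clean it between sections.

Your existing images may separate these, since smearing follows the cutting direction, while wetting gives a more general halo. Endogenous lipids outside the edge also favor the spray.

Compare the old and drier sprays on adjacent sections. If the halo persists, sublime the matrix without recrystallizing. You may lose sensitivity, but any remaining spread points to a step before coating.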